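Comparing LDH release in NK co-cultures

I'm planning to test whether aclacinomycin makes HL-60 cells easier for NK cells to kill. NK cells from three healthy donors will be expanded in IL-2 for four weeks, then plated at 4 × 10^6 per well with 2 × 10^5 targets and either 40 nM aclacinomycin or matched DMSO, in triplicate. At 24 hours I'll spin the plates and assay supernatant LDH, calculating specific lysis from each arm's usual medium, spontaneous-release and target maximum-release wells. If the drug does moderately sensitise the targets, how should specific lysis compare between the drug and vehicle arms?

Specific lysis should be moderately higher with aclacinomycin than with DMSO. Donors will differ in baseline killing, so compare the arms within each donor.

Sensitised targets release more LDH during NK attack, while death from the drug alone is subtracted. With twenty NK cells per target, could drug-injured effectors supply the extra signal? The usual spontaneous-release set includes effectors alone, and each arm has its own, so that LDH is subtracted too. To hide the effect instead, the drug would have to disable a substantial share of the NK cells, which is unlikely at 40 nM over one day, and effectors would remain in large excess.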